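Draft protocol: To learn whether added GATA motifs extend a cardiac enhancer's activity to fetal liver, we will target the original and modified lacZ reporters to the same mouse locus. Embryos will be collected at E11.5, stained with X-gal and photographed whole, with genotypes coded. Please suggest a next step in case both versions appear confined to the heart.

Comments: The hoped-for change would appear against a tinted background, immediately beside an existing signal. From outside, a new domain can then disappear into the tint or merge with the old one. Whole mounts can miss E11.5 liver staining, probably because the organ is blood-coloured and tucked beneath the heart. A successful redesign could therefore be written off, however unambiguous the photographs. Before adding more motifs:

1. Select embryos carrying each construct, plus a nontransgenic control.
2. Embed them without xylene, which can dissolve the stain, using graded ethanol and then paraffin:alcohol mixtures.
3. Cut 5 µm sections through heart and liver, and look without counterstain for blue liver cells on at least two sections.
4. Require two independent embryos to agree for each construct, and record any unsectioned liver negative as "not detected in whole mount".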